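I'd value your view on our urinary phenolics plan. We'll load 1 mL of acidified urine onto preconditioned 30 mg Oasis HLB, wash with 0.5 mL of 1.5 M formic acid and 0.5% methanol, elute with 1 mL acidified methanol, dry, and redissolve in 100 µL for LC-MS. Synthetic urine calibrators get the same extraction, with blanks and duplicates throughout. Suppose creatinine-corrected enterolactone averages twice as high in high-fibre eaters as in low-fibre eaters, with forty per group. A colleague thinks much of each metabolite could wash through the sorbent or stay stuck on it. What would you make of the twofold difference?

Your colleague's concern depends first on capacity. Thirty milligrams of HLB holds roughly a few milligrams of retained material. A millilitre of urine supplies around a milligram, much of it hippurate, and only micrograms of enterolactone, while salts and urea mostly pass through. Very polar phenolics could break through in concentrated samples, but enterolactone is hydrophobic enough to compete well, and your small, almost wholly aqueous wash will barely move it. A millilitre of methanol is roughly ten or more bed volumes, ample for elution.

Any constant fractional loss also cancels between groups. To create your result, recovery would have to be twice as high in one group, say 90% against 45%. Synthetic urine wouldn't correct such a difference, or differing ion suppression, but a systematic gap that large is unlikely. Spiking pooled urine from each group would check both.

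You don't mention hydrolysis, and urinary enterolactone is mostly glucuronidated, so specify whether you measured the free compound, conjugates or total. Reporting total requires deconjugation or measuring the conjugates directly.

I would read the twofold difference as real for the form measured, and consistent with greater lignan intake and microbial conversion in high-fibre eaters. Extraction losses are an unlikely explanation.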